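A worm geneticist would naturally assume that a healthy animal with normal amounts of a tagged protein has a harmless tag. Yet fluorescent tagging slightly weakens the developmental regulator LIN-28. Deleting the elements that restrain its production then fails to cause the developmental defects that the same deletion causes in untagged worms. Two alterations can cancel, making something important look dispensable.

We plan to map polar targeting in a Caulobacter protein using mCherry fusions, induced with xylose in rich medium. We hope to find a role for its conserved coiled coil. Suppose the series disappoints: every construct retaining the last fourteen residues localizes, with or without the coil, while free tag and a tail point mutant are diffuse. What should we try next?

Every deletion here is judged in the presence of the same label, and a label that changes molecular contacts can offset what was removed. The coil corresponds to the worm's restraining elements, and normal foci to normal development. The compensation would run differently, though: mCherry seems to stick weakly to itself, and might restore the pairing lost with the coil. We would then dismiss a domain that matters.

In E. coli, this nominal monomer apparently can make a short fragment look sufficient while both kinds of control behave perfectly. Whether it does so here needs testing, by changing the tag's ability to pair. Put superfolder GFP with monomerizing lysine 206 on the tail and on the full-length protein. Make two more tail fusions with dimerizing variants, alanine 206 and N149Y, and compare at similar concentrations, alongside free tags. If pairing is required, the monomeric tail fusion should be diffuse while the other three localize. In that event, add a leucine zipper to it and look for the foci to return.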